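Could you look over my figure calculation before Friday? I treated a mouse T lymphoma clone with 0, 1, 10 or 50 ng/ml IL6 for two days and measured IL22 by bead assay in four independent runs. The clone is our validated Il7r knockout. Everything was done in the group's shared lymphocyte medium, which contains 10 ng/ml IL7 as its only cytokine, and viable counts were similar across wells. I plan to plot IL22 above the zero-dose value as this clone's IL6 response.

Your plot is appropriate. IL7 in the medium would normally make me ask for washed cells tested with and without it, since it can strengthen IL6-driven IL22 production in a way that baseline correction misses. That requires a working IL7 receptor, and your clone lacks its alpha chain.

Keep the data you have. Within each run, subtract the zero-dose mean from each treated mean. Plot those four differences at every dose, along with their average and spread, and give the genotype and medium in the legend.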